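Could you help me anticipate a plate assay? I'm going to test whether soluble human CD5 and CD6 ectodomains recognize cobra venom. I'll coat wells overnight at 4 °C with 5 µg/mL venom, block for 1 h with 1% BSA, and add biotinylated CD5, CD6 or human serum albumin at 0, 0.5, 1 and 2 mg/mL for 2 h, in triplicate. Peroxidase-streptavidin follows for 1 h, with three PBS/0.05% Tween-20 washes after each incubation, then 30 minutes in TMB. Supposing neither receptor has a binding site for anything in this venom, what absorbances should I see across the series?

Expect absorbance to rise above the zero-protein blank even without recognition, possibly to saturation. Exact values aren't predictable.

Your 0.5–2 mg/mL is roughly 10–40 µM, a hundred to a thousand times typical probe concentrations. Each well receives around 100 µg, and retaining less than a nanogram can give strong colour with peroxidase-streptavidin. Three mild washes won't reliably prevent that, especially on cobra venom's sticky, positively charged proteins. Albumin may also rise, but it differs in charge, glycosylation and biotin content, so lower albumin readings wouldn't establish specificity.

Titrate at roughly 0.1–20 µg/mL with Tween in the diluent, and include BSA-only wells, an unrelated basic coating protein and competition with unlabelled receptor.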